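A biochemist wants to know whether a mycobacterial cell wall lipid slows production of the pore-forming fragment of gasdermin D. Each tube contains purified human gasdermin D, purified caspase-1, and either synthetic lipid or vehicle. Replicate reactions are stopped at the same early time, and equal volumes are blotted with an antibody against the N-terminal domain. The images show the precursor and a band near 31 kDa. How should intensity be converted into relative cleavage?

Begin with what produces the signal. Within the detector's linear range, background-subtracted intensity is I = kN + X, where N is the amount of canonical fragment, k is the detection factor, and X is signal from other fragments of similar size.

X matters in mycobacteria-infected THP-1 cells, where a second gasdermin D band can lie just below the canonical one. There, an LPS plus nigericin reference is needed to choose the band.

These tubes, however, contain one purified protease with a known cleavage site. Caspase-1 yields the roughly 31 kDa N-terminal fragment and a much smaller C-terminal piece. No cellular machinery is present to generate a neighboring product, so X drops out and I = kN.

For samples on the same membrane, k cancels:

Relative cleavage = I(lipid)/I(vehicle).

Ordinary densitometry is therefore right. Choose an unsaturated exposure, draw equal boxes around the 31 kDa bands, and subtract local background. Calculate the ratio for each independent replicate and report its mean and spread. A ratio reliably below one means that less fragment formed in the allotted time.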